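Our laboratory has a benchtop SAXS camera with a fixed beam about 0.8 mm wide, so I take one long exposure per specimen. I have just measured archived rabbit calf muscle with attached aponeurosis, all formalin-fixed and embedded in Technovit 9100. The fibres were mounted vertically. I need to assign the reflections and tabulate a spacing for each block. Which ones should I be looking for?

Look horizontally for broad muscle (1,0) and (1,1) peaks near 0.25 and 0.43 nm⁻¹, about 1.4 times their native positions. This embedding can shrink the lattice and erase collagen's peaks despite its toughness, whatever instrument you use, so native tables invite wrong assignments.

Fit two Gaussians plus background, check for a position ratio near √3, and report d = 2π/q as a processed spacing. Assign collagen only if vertical sectors show orders of a 64–67 nm period. The evidence is slim and bovine, so compare one block with fresh rabbit muscle.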